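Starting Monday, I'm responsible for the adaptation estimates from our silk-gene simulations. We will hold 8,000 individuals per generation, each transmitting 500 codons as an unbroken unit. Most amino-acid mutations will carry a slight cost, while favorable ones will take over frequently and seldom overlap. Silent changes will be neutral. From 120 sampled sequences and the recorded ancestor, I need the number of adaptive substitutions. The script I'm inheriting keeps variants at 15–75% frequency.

That 75% ceiling has to go. In fully linked simulations like ours, sweeps fix slightly costly mutations, and the 15–75% McDonald–Kreitman estimate wrongly includes them as adaptation.

I'll count all unfixed variants with derived frequency of at least 15%, meaning 18 to 119 copies. With those amino-acid and silent counts as PA and PS, and the corresponding substitutions as kA and kS, I'll calculate kA − kS × PA/(PS + 1). This shrinks the overestimate without guaranteeing its removal. I'll lead with that figure and list the old window's result beside it.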